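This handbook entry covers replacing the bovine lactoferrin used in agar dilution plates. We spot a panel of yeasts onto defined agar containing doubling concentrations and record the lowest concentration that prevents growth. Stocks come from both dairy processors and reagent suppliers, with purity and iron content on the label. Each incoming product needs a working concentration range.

A range scaled from the label could be about sixteenfold too low, because intact lactoferrin can be that much weaker than fragment-rich powder with similar spare iron capacity.

1. Run old and new stocks by SDS-PAGE at 2 and 100 μg, confirming by MALDI-TOF. Base expectations on this profile, since even research grades can contain fragments.
2. Keep an untreated portion of each as a baseline.
3. Dialyse a second portion against pH 3 citrate, then water, for one day each, to bring both sources to low iron.
4. Load a third with two irons per protein as ferric nitrilotriacetate, then dialyse, to test iron sensitivity.
5. Reassay protein and iron, because dialysis changes concentrations.
6. Pour all series together, up to 1,024 μg/ml, to capture weak products.
7. Read source effects between depleted portions and iron effects within products. Activity that survives dialysis but disappears with iron may still involve fragments.
8. Set the range from these plates, disregarding single twofold differences, because the expected gap is provisional and agar may alter it.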